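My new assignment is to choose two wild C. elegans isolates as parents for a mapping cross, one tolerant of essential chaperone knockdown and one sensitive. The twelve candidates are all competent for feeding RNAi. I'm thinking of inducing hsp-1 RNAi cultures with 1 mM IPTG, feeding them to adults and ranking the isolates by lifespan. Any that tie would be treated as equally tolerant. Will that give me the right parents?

An early tie could conceal the very parents I want. With rrt-1 RNAi, the roughly 10% lifespan disadvantage of gcn-2 mutants at 0.25 mM IPTG disappears at 1 mM. If that happens because stronger knockdown leaves genotypes no scope to differ, my isolates might bunch together too. I need cultures induced at each dose, tested side by side, with every isolate's lifespan divided by its lifespan on equally induced empty vector. I'll repeat the comparison and pick the parents at whichever dose consistently spreads those ratios further apart.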